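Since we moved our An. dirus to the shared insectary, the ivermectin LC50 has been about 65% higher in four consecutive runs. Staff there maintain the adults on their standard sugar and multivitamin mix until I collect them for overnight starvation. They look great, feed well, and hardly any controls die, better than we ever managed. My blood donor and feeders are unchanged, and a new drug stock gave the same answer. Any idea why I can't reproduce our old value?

My best bet is the multivitamin mix. Keeping An. dirus on vitamins right up to starvation can raise the ivermectin LC50 by about as much as you're seeing. Supplements could alter drug metabolism, gut bacteria or simply the ability to survive a marginal dose. I can't be sure of the mechanism, but one night of starvation needn't undo days of supplementation. The vitamins may also explain your better control survival, and you can probably keep that while losing most of the shift. Give 5% multivitamin syrup with 5% sucrose for just 48 hours after emergence, then 10% sucrose alone, including after the feed, with fresh cotton daily.

Next comes larval rearing, since better food or less crowding produces larger females with more reserves. After that, I'd check for differences in age at feeding and actual holding temperature. Ask, too, whether your line was merged with another dirus colony.

Syrups and colonies differ, so to find out, split one batch of pupae and give the adults the insectary mix until starvation, the 48-hour schedule, or 10% sucrose from emergence. Add your old diet as a fourth group if it differed. Starve them equally and feed them at the same age from the same blood dilutions, using a vehicle control and six or seven concentrations spanning both LC50s. Aim for two cups of 25 engorged females per concentration, hold them all on 10% sucrose, and score on your usual day. Repeat with three batches and estimate the LC50 ratios with their confidence intervals.

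If dropping the vitamins restores the old value, you have your answer. Ask for your assay cages to get the 48-hour schedule, provided it keeps control deaths low and the LC50 near the sucrose value, with plain sugar as the fallback. If all groups stay high, rear larvae at your old density and ration alongside theirs, comparing wing lengths as well as LC50s. Failing that, put a logger beside the cups and test the original line, if anyone still keeps it.

Get the vitamin brand, concentration and replacement schedule now, and label your test cages so nobody helpfully tops them up. Whichever diet you adopt, fix it for the whole study and report it, and avoid pooling results from before and after the move.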